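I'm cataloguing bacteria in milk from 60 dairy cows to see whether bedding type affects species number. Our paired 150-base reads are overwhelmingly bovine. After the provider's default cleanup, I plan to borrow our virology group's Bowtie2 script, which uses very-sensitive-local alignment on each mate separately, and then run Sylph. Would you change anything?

Rare species contribute few reads but count fully towards richness, so filtering can transform the count while scarcely moving composition. Those settings can remove around two-thirds of species calls from already cleaned human nasal data, despite sparing viruses. Milk may behave differently, so measure it. Prepare default end-to-end and sensitive unpaired versions against the same cattle genome, keep intact pairs, and profile identically. Calculate 1 − (sensitive count / default count) for every cow. Test bedding under both filters and report both results, because either count could be wrong.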